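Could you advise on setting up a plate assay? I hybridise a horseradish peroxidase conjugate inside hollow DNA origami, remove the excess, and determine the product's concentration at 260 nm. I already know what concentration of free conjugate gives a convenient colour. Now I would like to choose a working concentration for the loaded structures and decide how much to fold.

Equal molarity may give very unequal colour, since absorbance counts unoccupied structures and enclosure may alter catalysis. Open tubes at pH 5 can deliver roughly a fifth of the free rate with o-phenylenediamine, and less with tetramethylbenzidine. Well-filled closed cages can deliver nine or ten times the turnover with ABTS at pH 7.5. Results vary between laboratories and the cause is unsettled, so check yours before scaling up.

1. Titrate separately loaded batches from 0.1 to 40 times your free concentration, in the intended substrate and buffer.
2. Run free conjugate under identical conditions, adding origami that cannot bind it.
3. Mock-load and purify origami lacking capture strands to reveal enzyme carryover.
4. Subtract blanks, then divide the initial rate per mole of origami by the rate per mole of conjugate. Call this r.
5. Divide your usual concentration by r, without further correction for occupancy, and verify the colour at your reading time.
6. Calculate picomoles as nM × µL per well × wells / 1000. Include pilots and repeats, and divide by recovery.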